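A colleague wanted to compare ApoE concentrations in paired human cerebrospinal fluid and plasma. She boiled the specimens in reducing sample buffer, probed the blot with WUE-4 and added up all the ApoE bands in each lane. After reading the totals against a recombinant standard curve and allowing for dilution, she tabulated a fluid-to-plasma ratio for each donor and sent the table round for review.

The blotting is careful, but the ratios may be too low. Cerebrospinal fluid ApoE is generally more sialylated than plasma ApoE, and WUE-4 responds less strongly to sialylated forms. Boiling leaves the sugars attached, adding bands merely adds their weakened signals, and the standard cannot match both fluids.

She should return to unboiled, SDS-free specimens and prepare two matched aliquots of each. One receives broad-specificity neuraminidase and the other receives buffer, with an hour at 37°C as a starting point. Both belong on the same gel, along with a lane of enzyme alone. She should look for collapse of the slower bands, a signal that plateaus with additional enzyme, and a response that is still linear.

Dividing digested by mock intensity gives each specimen's gain. Each donor's corrected ratio is then the mock ratio × cerebrospinal fluid gain / plasma gain.

The evidence for this detection problem comes from liver cell cultures, so her own pairs must establish its size in body fluids. Until then, the table should be labeled as relative immunoreactivity.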